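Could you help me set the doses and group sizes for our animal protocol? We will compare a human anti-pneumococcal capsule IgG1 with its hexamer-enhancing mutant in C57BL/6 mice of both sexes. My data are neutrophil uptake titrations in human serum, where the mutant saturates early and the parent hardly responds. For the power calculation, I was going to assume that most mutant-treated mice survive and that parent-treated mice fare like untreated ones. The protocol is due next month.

Hold the power calculation until you have tested the pair with mouse complement. A parent that looks inactive in human serum can promote phagocytosis in mouse serum and protect mice, so your assumption could leave the study badly underpowered.

1. Confirm that the two antibodies bind equally.
2. Prepare 2.5% C57BL/6 serum and, in parallel, 2.5% pooled human serum depleted of IgG and IgM. That little mouse serum works with human neutrophils. Increase it only if a positive control barely clears background.
3. Titrate both antibodies twofold from about 8 µg/mL. Opsonize fluorescent bacteria, ideally your challenge strain, for 20 minutes at 37°C. Add one human neutrophil per ten bacteria, shake for 30 minutes, and fix.
4. Give each serum its own controls: no antibody, an irrelevant IgG1, and both antibodies with serum heated at 56°C for 30 minutes. Heating should eliminate complement-dependent uptake. Verify internalization by confocal microscopy.
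5. Plot raw mean neutrophil fluorescence, since scaling to the parent hides any improvement it makes. In each serum, divide the parent concentration by the mutant concentration that gives the same uptake. If the parent never reaches that level, report a lower bound.
6. Base your expectations for animals on the mouse curves. If the advantage shrinks there, calculate group sizes for a smaller survival difference, allowing for partial protection by the parent. Use the human curves for clinical promise, confirming them in 5% normal human serum.
7. Include the mutant, the parent at the same dose, the parent at about three times that dose, and an irrelevant IgG1. Measure bacteremia and survival, because 24-hour lung counts may not distinguish the antibodies. Analyze the sexes separately, as males may be less well protected.

The supporting evidence covers one antibody family and protection in one inbred strain, and it points to a narrower gap with the mutant still ahead. Mouse serum is not a validated predictor of protective dose, so set your doses with a small pilot.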